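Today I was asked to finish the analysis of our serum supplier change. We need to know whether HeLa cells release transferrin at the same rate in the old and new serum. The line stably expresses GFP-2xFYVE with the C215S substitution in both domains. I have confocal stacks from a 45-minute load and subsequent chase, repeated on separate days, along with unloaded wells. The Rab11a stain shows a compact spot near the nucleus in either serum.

The usual approach is to fit and compare release curves, and its weakness is that the rate does not reveal the route. That matters when cells express a working PI3P probe. The probe can sequester the lipid and, like a Vps34 inhibitor, disperse the central Rab11a compartment while release continues normally. Picking faint cells would not settle the matter.

This line, however, carries C215S in both FYVE domains. That is the non-binding version, so it does not sequester PI3P. The compact Rab11a spot agrees with that, and I can analyse the curves in the ordinary way.

1. I will hide the serum labels and outline the cells, excluding those that are dividing, dying or cut off by the edge of the field. The same rules will apply to every well.
2. I will check that acquisition settings match within each day and that the transferrin channel is not saturated. Then I will sum its signal through each cell's stack.
3. I will subtract the signal of unloaded cells and average the corrected values for each serum, time and day.
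4. I will divide each average by its own value at the start of the chase. I will also keep the starting values, since they describe loading.
5. I will fit the remaining fraction to plateau + (1 − plateau) × exp(−kt), inspect the residuals, and calculate the half-time as ln(2)/k.
6. I will compare the sera as pairs within each day and give the ratio of half-times with its confidence interval. Days are my replicates, because cells in one well share their handling.

Before revealing the labels, I will agree with the group on how large a change would matter. If the interval falls inside that margin, I will report that the new serum is suitable for our transferrin release assays.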